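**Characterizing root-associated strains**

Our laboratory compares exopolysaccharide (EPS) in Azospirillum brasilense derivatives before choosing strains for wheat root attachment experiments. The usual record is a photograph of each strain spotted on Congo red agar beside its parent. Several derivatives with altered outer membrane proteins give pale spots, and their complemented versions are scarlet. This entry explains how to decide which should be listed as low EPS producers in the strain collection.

Congo red can suppress the growth of the cells it is meant to stain, especially when their envelope is compromised. A pale spot may therefore contain fewer cells that each make normal EPS. Because complementation also repairs dye tolerance, a scarlet complemented strain does not resolve the question. Steps 2 and 3 carry the decision.

1. **Prepare paired spots.** Grow the parent, derivative, complement and an EPS-deficient reference with and without dye. Note growth apart from color, because thinning only on dye points to inhibition.

2. **Determine plating efficiency.** Spread three replicate tenfold dilution series on 1.5% agar with and without your usual Congo red concentration. Divide colony-forming units per mL on dye by those on plain medium. Divide the parent's result by the derivative's for fold sensitivity. Counts reveal losses that confluent spots conceal.

3. **Use two other stains.** Try 50 µg/mL calcofluor white and 20 µg/mL trypan blue in separate 0.5% agar plates. These starting conditions come from Myxococcus, so adapt them to this organism. Confirm that the parent stains and the deficient reference stains poorly. Lower any concentration that restricts growth, or the same ambiguity will return.

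4. **Probe sensitive derivatives.** Compare them with the parent using several bulky or hydrophobic antibiotics, such as vancomycin and rifampin, and a small one, such as ampicillin. Allow for natural resistance and selection markers. Added susceptibility only to the first group supports outer membrane leakiness.

5. **Record both traits.** Enter low EPS when several stains are weak at comparable growth. Enter dye sensitivity with no detectable EPS defect when survival falls but other stains remain normal. A strain can have both defects, and modest EPS changes may escape detection.

Evidence for this effect is narrow, and its frequency in Azospirillum is uncertain. Unchanged growth and counts on your own dye plates make toxicity unlikely.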